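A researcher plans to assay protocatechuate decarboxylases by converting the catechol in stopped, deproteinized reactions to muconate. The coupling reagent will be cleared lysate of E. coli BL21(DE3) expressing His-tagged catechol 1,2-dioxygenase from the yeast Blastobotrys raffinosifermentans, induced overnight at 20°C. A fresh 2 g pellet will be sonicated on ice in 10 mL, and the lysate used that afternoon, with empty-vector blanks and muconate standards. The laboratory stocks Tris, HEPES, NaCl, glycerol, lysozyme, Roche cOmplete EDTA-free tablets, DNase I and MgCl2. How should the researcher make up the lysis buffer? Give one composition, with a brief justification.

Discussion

Start with what the lysate must do. It has to supply enough active dioxygenase, for one afternoon, to convert catechol completely to muconate. The decarboxylase reactions are already stopped and deproteinized, so their cofactor needs place no constraint on the buffer, and the His tag is irrelevant because nothing is being purified.

Next consider the metal. Catechol 1,2-dioxygenase is an intradiol enzyme with tightly bound nonheme ferric iron. Strong chelators and reductants would be unwelcome, but neither Tris nor HEPES should strip that site at ordinary concentrations. The substrate sets a firmer limit, since catechol autoxidizes increasingly quickly in alkaline solution. A pH of 7.5 limits that loss while suiting this enzyme class. HEPES has the small advantage of shifting less in pH between ice and assay temperature.

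Proteolysis could justify a tablet, and the stocked formulation avoids EDTA. However, BL21(DE3) is deficient in Lon and OmpT, the pellet is fresh, and the extract is prepared cold and used within hours. Inhibitors therefore have little to contribute. Moderate salt and glycerol should provide adequate support for solubility and stability over that interval.

Finally, consider breakage and background. Two grams in 10 mL is a normal density for sonication, which both opens the cells and shears their DNA, so lysozyme, DNase I and its magnesium are unnecessary. Nucleic acids will absorb if muconate is read at 260 nm, but digesting them would not remove that absorbance. The planned empty-vector blanks and muconate standards already address background and calibration.

The researcher should therefore use 50 mM HEPES-NaOH at pH 7.5, 100 mM NaCl and 10% glycerol by volume. For 10 mL, combine 0.5 mL of 1 M HEPES at pH 7.5, 0.2 mL of 5 M NaCl and 2 mL of 50% glycerol, make up to volume with water, and chill. This ordinary buffer is very likely to give an active coupling reagent with the procedure as planned.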